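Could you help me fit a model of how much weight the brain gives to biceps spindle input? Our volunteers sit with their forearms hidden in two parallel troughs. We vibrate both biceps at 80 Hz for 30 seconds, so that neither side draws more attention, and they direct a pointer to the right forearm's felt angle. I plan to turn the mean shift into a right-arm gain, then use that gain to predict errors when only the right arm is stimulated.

The detail that matters is that your second vibrator acts on a forearm parallel to the judged one. In that arrangement, left biceps vibration reduces the right arm's illusion by about 2–3°, probably because the brain partly compares the arms. Your gain would absorb that reduction, and your predictions could be a fifth too small.

Before fitting, collect four conditions. Always vibrate the right biceps, with the left vibrator on or off and the left trough parallel or turned outward about 90° at the same elevation. Randomise three or more repeats of each. Precede every baseline with a three-second contraction of both arms' flexors at 30–50% effort at the test angle, and let baselines recover between trials.

Subtract each vibrated judgement from its baseline, measuring above horizontal. Fit the gain to right-only trials in the posture you want to predict. If you must keep both vibrators for attention, use the outward posture, after confirming that its one-arm and two-arm illusions nearly agree. Avoid simply adding 2–3° to your existing data, since that estimate has a narrow evidence base.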